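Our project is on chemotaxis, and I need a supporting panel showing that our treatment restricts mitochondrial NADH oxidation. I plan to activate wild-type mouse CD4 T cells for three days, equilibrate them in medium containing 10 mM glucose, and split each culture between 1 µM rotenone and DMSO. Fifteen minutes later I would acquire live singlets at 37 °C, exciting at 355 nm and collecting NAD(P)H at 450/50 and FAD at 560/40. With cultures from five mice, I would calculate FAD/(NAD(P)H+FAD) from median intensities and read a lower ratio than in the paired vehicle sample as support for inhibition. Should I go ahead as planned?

The 450/50 channel registers reduced NADH and NADPH, while the 560/40 channel registers oxidised flavins together with the long emission tail of NAD(P)H, which is appreciable under 355 nm excitation. Blocking complex I should increase mitochondrial NADH and make the flavoproteins in equilibrium with it more reduced and less fluorescent. Both changes lower the proposed ratio.

Spillover could make the nominal FAD signal stay flat or even rise after rotenone. However, it contributes a roughly fixed fraction of the blue signal, so the measured green-to-blue quotient is the true quotient plus a constant. The proposed ratio rises and falls with that quotient. Spillover therefore compresses the effect without creating or reversing it, and the claim requires only its direction.

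A lower ratio could also come from extra NADPH or from cytosolic NADH as glycolysis accelerates. Within fifteen minutes of adding a well-characterised complex I inhibitor, though, such changes would chiefly be consequences of the respiratory block. Rotenone can also affect microtubules, which matters for interpreting chemotaxis but offers no comparably direct route to a rapid redox shift. Fluorescence from the compound itself is an unlikely explanation, since it absorbs weakly at 355 nm and is present at only 1 µM.

Differences in cell size, activation and mitochondrial content are controlled by splitting each culture, and have little time to develop afterwards. Glucose at 10 mM lets these highly glycolytic cells maintain ATP, and gating on live singlets removes dead cells and aggregates. Their glycolytic character is also unlikely to erase the response, because day-three activated T cells still respire substantially. Five paired cultures are reasonable for an acute effect of this kind.

None of these alternatives poses much risk of a misleading decrease. The experiment can go ahead as planned, with a consistently lower ratio read as support for restricted mitochondrial NADH oxidation.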